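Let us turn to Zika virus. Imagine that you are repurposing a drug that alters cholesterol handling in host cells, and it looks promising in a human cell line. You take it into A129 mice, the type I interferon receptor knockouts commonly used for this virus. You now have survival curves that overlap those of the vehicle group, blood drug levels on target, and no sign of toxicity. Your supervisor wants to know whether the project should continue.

Most people would first check the dosing and, finding it adequate, close the project. But a drug that acts on the host may need interferon signaling, even if its known job concerns cholesterol. In these mice, some or all of its benefit could disappear.

So here is the experiment that matters most, ideally done before any animals are dosed. Grow bone marrow-derived macrophages from A129 and wild-type mice. Test drug against vehicle in both, under identical conditions and at concentrations that leave the cells healthy. Measure viral RNA and infectious titer.

Next, calculate log10(vehicle titer / treated titer) separately for each genotype, because their baselines can differ. Test the genotype-by-treatment interaction, and make sure the wild-type cells support enough replication for you to see a drop.

Now read the pattern. If only wild-type cells respond, your mouse result is inconclusive and the decision waits. If both respond, the failure becomes more believable, given your good exposure. If neither responds, the effect may be confined to certain cell types.

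Does a difference prove interferon dependence? No, since strains can differ in other genes. Confirm it by blocking the receptor in wild-type cells or using knockouts on the same background. The evidence behind this advice is thin, so that confirmation matters.

Then look for efficacy where interferon works, such as in primary human cells. Protection against another virus in normal mice would support the regimen, but would not establish efficacy against Zika.

Finally, try reversing the proposed mechanism, here by restoring cholesterol balance. Include a group given the reversing agent alone, since it might itself protect and hide the reversal.

None of this excuses toxicity or significantly worse disease, although a slightly shorter median survival alone does not show harm. If only wild-type cells respond, tell your supervisor that the drug is unresolved in vivo, which warrants more testing but not advancement.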